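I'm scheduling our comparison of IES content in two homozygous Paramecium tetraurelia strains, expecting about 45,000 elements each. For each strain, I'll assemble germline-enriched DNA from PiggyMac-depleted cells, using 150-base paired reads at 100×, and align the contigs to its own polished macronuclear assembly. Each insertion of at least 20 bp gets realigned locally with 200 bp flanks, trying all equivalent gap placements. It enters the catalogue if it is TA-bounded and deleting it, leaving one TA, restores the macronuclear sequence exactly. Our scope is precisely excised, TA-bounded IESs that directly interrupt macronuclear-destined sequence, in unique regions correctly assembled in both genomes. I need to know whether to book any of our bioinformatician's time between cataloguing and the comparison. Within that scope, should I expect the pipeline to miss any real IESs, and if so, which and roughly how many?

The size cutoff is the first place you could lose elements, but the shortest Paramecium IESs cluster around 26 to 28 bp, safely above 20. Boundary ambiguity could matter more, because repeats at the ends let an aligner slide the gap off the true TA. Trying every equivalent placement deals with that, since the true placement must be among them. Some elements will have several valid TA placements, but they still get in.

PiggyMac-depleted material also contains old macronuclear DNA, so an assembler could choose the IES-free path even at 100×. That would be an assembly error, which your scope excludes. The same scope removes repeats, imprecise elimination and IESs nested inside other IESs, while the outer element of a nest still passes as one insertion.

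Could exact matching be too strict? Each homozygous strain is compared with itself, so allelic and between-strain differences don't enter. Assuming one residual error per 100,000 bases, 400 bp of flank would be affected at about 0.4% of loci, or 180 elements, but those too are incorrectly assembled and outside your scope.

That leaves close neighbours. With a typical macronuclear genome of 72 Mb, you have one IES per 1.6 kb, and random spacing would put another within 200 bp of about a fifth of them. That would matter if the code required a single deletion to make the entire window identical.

Testing each junction separately avoids that, provided the aligner reports two gaps. How many neighbours would be too close for it to do so? A few retained bases give it nothing to anchor on, and the merged insertion will generally fail your test, since no single TA-bounded deletion preserves the spacer. Under the same random spacing, each base of unresolvable distance contributes about 45,000 divided by 1,600, or 28 pairs. If the limit is five to ten bases, you lose roughly 280 to 560 elements per strain, around 1%.

That estimate rests on an untested aligner limit and on random spacing at very short distances, where excision might impose its own constraints. Arithmetic can't show that the cell tolerates such pairs. IESs separated by as little as one base have been reported experimentally in Paramecium, though their number is not well established.

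So expect a small systematic loss of tandem pairs, provisionally hundreds of elements, and book your bioinformatician for a few days. Have the pipeline save its rejects, then accept as two IESs any that split into TA-bounded parts of about 26 bp or more whose joint removal restores the macronuclear sequence. Confirm the splits with spanning reads in both strains before comparing them.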